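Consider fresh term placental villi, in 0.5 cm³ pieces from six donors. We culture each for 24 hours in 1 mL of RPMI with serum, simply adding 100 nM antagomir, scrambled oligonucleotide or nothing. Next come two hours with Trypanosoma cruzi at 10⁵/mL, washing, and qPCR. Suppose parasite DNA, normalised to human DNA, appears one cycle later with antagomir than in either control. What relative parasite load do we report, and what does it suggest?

With amplification near 100% efficiency, each cycle represents a doubling, so a normalised delay of one cycle gives us 2⁻¹, or 0.5.

We might wonder whether the treatment injured the villi and so changed how many parasites they took up. However, we used no lipid reagent or electroporation, which are the usual sources of transfection damage, and 100 nM oligonucleotide for a day is a mild exposure. The scrambled group also received the same dose and handling, yet matched the untreated tissue. Had the procedure done enough harm to alter parasite load, those two controls should have differed, so we can set injury aside.

Two hours is too short for the parasite to replicate appreciably, so the DNA remaining after washing reflects attachment and entry. We therefore report a relative parasite load of about 0.5, or 50% below either control, suggesting that the targeted microRNA normally favours early infection of the villi by T. cruzi.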